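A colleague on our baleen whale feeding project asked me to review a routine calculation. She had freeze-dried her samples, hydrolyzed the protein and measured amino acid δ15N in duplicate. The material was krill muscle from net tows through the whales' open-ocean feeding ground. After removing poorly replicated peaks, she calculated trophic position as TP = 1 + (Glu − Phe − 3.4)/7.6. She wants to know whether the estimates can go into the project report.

Such data arise because consumers preferentially shed light nitrogen as they process amino acids. Glutamic acid becomes heavier with each feeding step, while phenylalanine stays close to the food web's baseline. Her equation assumes that the gap grows by 7.6‰ per step.

That assumption can fail when the tissue comes from a whale, where the gap grows less and estimates fall too low. For cetacean skin, I would consider proline, with TP = 1 + (Pro − Phe − 3.1)/4.5. Findings with that formula differ among labs, so anyone using it should first test it against documented diets for the same species and tissue.

Her tissue, however, came from krill. They are invertebrates feeding low in a food web based on marine algae, where the conventional constants are appropriate. Being whale prey gives them no need for a different equation.

I recommend keeping her calculation. She should propagate the uncertainty, make the ordinary check that the values suit grazers or omnivores at roughly two to three, and put the estimates in the report.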